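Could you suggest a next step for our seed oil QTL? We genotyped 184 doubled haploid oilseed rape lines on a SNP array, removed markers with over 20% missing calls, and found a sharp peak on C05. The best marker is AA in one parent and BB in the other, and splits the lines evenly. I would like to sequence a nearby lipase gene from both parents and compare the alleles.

Going straight to allele comparison could mean chasing a gene that one parent lacks. Even an evenly segregating marker can lie within a lost segment, apparently because its probe reads the A homoeologue.

Establish presence first. Restore the discarded markers, order them physically, and look for neighbours failing together in one parent and the same half of the lines. Then Sanger sequence both parents using primers that bind both homoeologues and flank distinguishing bases. Double peaks there indicate both copies, while A-only peaks suggest C loss. Compare alleles once both parents demonstrably carry the gene.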